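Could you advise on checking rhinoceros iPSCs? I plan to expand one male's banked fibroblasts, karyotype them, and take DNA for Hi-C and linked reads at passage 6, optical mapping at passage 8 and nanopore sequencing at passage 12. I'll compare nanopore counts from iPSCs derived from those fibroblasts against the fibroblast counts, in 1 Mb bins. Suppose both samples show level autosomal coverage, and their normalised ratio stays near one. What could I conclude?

Let's imagine we passed these iPSCs and later found them abnormal. What could have slipped through?

First, the fibroblasts might have changed between karyotyping and passage 12, with the iPSCs sharing that change so it cancels in our ratio. But we also have level autosomal coverage in each sample separately. A widespread trisomy would raise that chromosome by about half, even against an assembly made from these cells, so that explanation fails.

Second, counts only measure relative DNA abundance. Balanced rearrangements, copy-neutral loss of heterozygosity and whole-genome doubling all leave them flat, as can small changes or rare subclones. Our karyotype, Hi-C and optical map describe the fibroblasts, so they can't exclude such events arising in the iPSCs. These are possible, but nothing here suggests them, and the chromosome gains and large imbalances commonly troubling pluripotent cultures would show.

We can conclude that the iPSCs have no detectable large autosomal gains or losses, at a resolution of roughly a few megabases, in most cells at the passage sampled. We should check X and Y separately, expecting about half the autosomal depth in their unique regions. To claim a normal karyotype as well, we'd add chromosome spreads of the iPSCs themselves.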